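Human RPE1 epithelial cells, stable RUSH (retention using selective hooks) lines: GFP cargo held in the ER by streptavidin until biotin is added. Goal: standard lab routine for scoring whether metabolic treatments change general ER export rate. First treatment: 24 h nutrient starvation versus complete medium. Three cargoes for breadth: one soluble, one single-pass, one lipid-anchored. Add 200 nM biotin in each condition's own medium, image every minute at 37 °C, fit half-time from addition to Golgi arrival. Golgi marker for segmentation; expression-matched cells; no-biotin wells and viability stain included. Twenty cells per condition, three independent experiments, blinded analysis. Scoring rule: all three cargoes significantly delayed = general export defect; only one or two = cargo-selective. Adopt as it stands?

The clock starts when biotin goes into the medium, so the half-time includes biotin entering the cell, cargo leaving the hook, ER export and travel to the Golgi. To call that export, we need the first two to be quick, or at least equal between conditions. Expression matching handles cargo load, the no-biotin wells handle leakage, and the stain handles dying cells, but none of those times the release.

So is 200 nM enough? A millilitre holds about 10¹⁴ molecules, so the well won't run out. But suppose the hook provides a few micromolar binding sites inside the cell, which seems plausible for an overexpressed protein. Each cell then has to collect all the biotin in ten or more times its own volume, and unoccupied streptavidin will mop up the early arrivals. At this dose, entry depends largely on the sodium-dependent multivitamin transporter, which half-saturates in the micromolar range. Filling the hooks could easily take as long as the export we're trying to measure.

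Would that lag be the same in both conditions? I can't see why it should. Pantothenate competes for that transporter and is present at micromolar levels in complete medium, so a starvation medium lacking it could speed up release. Meanwhile, a day of starvation could change transporter abundance, the sodium gradient or the amount of hook. I can't predict the net direction, so we could invent a delay or hide a real one.

Do three cargoes protect us? They all share the same release step, so slower uptake would delay all three, which is exactly what your rule calls a general export defect. More cells and blinding would only make that wrong answer more convincing.

I wouldn't adopt it as it stands. Raise biotin to about 40 µM, two hundred times more, so that release should be fast. Then, for each new treatment and its control, check with one cargo that a severalfold higher dose no longer shortens the half-time, and apply your scoring rule at a dose on that plateau.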